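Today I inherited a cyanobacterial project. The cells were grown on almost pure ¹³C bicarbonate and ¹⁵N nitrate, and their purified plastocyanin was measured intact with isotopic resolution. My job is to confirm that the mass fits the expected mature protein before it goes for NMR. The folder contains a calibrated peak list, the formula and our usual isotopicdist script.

An observed-minus-predicted mass contains the errors of both numbers. Here the prediction could dominate, because isotopicdist with nothing but its abundances altered can miss nearly fully labeled proteins by around 15 ppm or more. I might wrongly blame the spectrometer. I will compute centroids directly in emass instead. That error estimate rests on little evidence, so I want my own benchmark: the unlabeled monoisotopic mass, raised by 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. I will judge the sample only after my 100% simulation lands comfortably within 1 ppm of it.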